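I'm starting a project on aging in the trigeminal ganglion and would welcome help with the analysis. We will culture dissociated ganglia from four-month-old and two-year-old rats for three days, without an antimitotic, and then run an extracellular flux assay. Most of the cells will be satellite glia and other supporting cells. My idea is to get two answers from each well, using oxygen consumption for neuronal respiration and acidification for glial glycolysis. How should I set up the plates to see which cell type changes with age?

Set aside wells that show what the supporting cells do after the neurons are removed, because abundance does not make acidification a glial readout. In adult rat dorsal root ganglion cultures kept overnight with cytosine arabinoside, neurons are only about a tenth of the cells, but taking most of them away leaves little acidification as well as little respiration.

Your cultures could behave quite differently. You have another ganglion, old animals, and three days in which non-neuronal cells can multiply. Here is how to get an estimate for your conditions.

1. Divide each rat's cells among sister wells, and assign a few from every animal to washing. Both ages need them, as old glia might have different rates even at the same numbers.

2. Soon after seeding, flush those wells several times with medium. Neurons cling to plastic more weakly than the rest and are preferentially carried off.

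3. Culture all wells for the full three days, then record both rates from flushed and intact wells in the same run, on the same plate.

4. Label with NeuN and DAPI. Count neurons and all nuclei, taking the difference as non-neuronal cells. Check that few neurons survived the flushing, since stragglers will inflate your estimate.

5. Multiply the flushed-well rate by the ratio of non-neuronal cells in the intact well to those in the flushed well. Divide by the intact-well rate. Work out this rough share separately for each readout and age.

6. Normalize the intact wells to total nuclei and compare neuron fractions. A poorer yield of neurons from old rats could pass for a metabolic decline.

Where the non-neuronal contribution is big enough to explain an age difference, report a mixed-culture result or try enriching neurons to pursue it. Where it is too small and the neuron fractions agree, keep your unpurified cultures and follow up the change as neuronal, even if the readout is acidification.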